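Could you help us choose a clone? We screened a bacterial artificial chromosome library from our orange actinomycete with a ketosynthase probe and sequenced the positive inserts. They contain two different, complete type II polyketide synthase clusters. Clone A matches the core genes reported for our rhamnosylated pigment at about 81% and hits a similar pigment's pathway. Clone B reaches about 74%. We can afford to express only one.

Most people would pick A, but core similarity mainly measures ancestry. The producer can lose on every gene and lack that database hit.

Search both inserts, and the genome if available, by tblastn with characterized rhamnose pathway enzymes and glycosyltransferases. If only B groups these with its minimal polyketide synthase, hypothesize that B makes everything, backbone included. If neither stands out, the origin remains unresolved.

Experience with this clue is mixed, so verify it by knockout and complementation. Express your chosen clone with and without an activator, because silence alone would not implicate a partner.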